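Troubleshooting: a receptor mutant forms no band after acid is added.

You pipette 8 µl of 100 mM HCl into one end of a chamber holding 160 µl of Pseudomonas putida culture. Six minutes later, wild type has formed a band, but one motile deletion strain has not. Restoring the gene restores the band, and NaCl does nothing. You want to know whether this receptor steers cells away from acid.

Your dose mixes to 4.8 mM and may acidify the whole chamber, so a bandless mutant might still flee gradients normally. Complementation, salt and buffer controls cannot separate these possibilities. Check the pH of medium given that dose. Then deliver 25–100 mM HCl continuously from a microinjection needle, at about 0.4 picoliters per minute into 270 µl, leaving bulk pH unchanged. Film from five seconds before insertion until 30 seconds afterward. Compare clearing by wild type, single deletions and combined deletions, because redundant receptors cover for each other. Assign receptors from these movies.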